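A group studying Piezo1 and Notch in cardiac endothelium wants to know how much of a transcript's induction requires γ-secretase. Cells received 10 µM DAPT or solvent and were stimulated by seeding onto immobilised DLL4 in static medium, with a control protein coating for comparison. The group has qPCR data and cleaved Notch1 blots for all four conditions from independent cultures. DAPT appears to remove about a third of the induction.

Start from what generates the signal. When Yoda1 is the stimulus, calcium enters through Piezo1 and feeds both Notch cleavage and other responses. DAPT can reduce that entry by roughly 30%, so a modest fall in expression has two possible sources. Calcium recordings and a second inhibitor are then needed to distinguish them.

Here the stimulus is DLL4, which engages Notch directly. There is no Yoda1-evoked entry for DAPT to weaken, and the ordinary inhibitor comparison applies. It can be derived in six steps.

1. Put the measurements on one linear scale. For each sample, ΔCt is the target Ct minus the reference gene Ct. Subtract the ΔCt of solvent-treated cells on the control coating to obtain ΔΔCt. With amplification efficiencies near 100%, relative expression is 2^(−ΔΔCt).

2. Describe the solvent pair. Cells on the control coating express a basal amount, B. DLL4 adds a part that requires γ-secretase, G, and any remainder, R. The induction is therefore I = (B + G + R) − B = G + R.

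3. Describe the DAPT pair. The basal amount may shift to B′, and full inhibition removes G. The induction becomes I′ = (B′ + R) − B′ = R.

4. Solve for the dependent share. Since G = I − I′, the share is G / I = 1 − I′ / I.

5. Check the assumption of full inhibition on the blots. If cleavage persists, the formula may underestimate the share. Normalise bands to the shared solvent control, because basal cleaved Notch1 under DAPT may be too faint to serve as a denominator.

6. Calculate the share for each independent culture, and report the mean with its confidence interval.

If I′ is consistently two-thirds of I, the group can report that about a third of the induction is DAPT-sensitive and read this as γ-secretase dependence. As always, assigning it specifically to Notch1 would take a NOTCH1 knockdown.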